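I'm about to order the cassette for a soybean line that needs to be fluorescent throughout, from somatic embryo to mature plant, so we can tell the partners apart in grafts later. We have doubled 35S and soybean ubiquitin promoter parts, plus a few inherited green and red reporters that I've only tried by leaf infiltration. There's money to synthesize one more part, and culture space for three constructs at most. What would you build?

I'd synthesize soybean-optimized tdTomato and drive it with the ubiquitin promoter. It is very bright, and ubiquitin is generally steadier through development than doubled 35S. Have its two repeats encoded differently to ease synthesis.

1. Make ubiquitin with tdTomato your main construct, and give it half the space.
2. Use ubiquitin with a green to label the other graft partner. Sequence the inherited parts first and prefer sfGFP or Clover. Both stay bright as cotton callus forms embryos, whereas G3GFP can fade under the same promoter, though soybean may differ.
3. Build doubled 35S with tdTomato as a backup, if space allows.

Infiltration says little about stable performance, so compare several independent events in embryos, roots, leaves and especially cut stems at grafting height. Use a red bandpass filter that excludes chlorophyll, and keep single-copy lines that stay uniformly bright in the next generation.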